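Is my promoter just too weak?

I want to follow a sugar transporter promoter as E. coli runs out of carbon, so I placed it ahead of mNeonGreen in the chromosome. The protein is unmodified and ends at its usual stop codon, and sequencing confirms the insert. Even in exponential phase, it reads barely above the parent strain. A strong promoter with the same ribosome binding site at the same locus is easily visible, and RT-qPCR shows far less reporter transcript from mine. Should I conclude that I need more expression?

Yes, low expression is the right reading.

A dark chromosomal reporter deserves a different diagnosis when it carries an ssrA degradation tag, as reporters for falling transcription often do. AAV and LVA tags that work well on plasmids can wipe out a single-copy signal, probably because the protein is destroyed before it becomes fluorescent. In that case you would compare with an untagged strain and move to the milder ASV.

Your mNeonGreen ends at its normal stop codon, so there is no tag to weaken. The bright control shows that the locus and instrument work, and the transcript measurement agrees with your explanation.

Go ahead and try a stronger ribosome binding site or a multicopy plasmid. Read the new strain beside the nonfluorescent parent at matched optical density to see how much signal you have gained. If it stays dim, follow the shutoff by RT-qPCR.

Should you later add a tag to sharpen the decline, test it against the untagged version in your final construct, since labs report mixed experience with them.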